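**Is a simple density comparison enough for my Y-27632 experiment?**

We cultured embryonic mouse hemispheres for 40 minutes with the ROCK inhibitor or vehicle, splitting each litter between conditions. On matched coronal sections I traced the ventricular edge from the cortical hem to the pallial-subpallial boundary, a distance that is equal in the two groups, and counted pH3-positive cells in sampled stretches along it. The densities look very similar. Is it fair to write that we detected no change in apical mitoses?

**Accepted answer**

Yes, provided the confidence interval supports that wording. Work out 100 × positive cells / scored length in μm, pool the sections to get one value per embryo, and compare conditions while accounting for litter.

The time to worry about this readout is when a treatment changes the amount of surface. A brief dose of nocodazole, for instance, can flatten the wall and make the apical edge around 1.2–1.3 times as long. The same mitoses then look about 20% sparser, and you must multiply treated density by the treated/control length ratio. Experience with this is mixed among labs, so it is something to verify in each preparation by measuring between anatomical landmarks.

Your tracing from hem to boundary is exactly that measurement. Since the lengths agree, 100 μm covers an equivalent stretch of cortex in both conditions, and there is nothing to rescale.

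Mention the matching lengths in your legend and give the interval around the density difference. Keep the claim to the abundance of apical mitoses, because fixed counts do not measure migration speed.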